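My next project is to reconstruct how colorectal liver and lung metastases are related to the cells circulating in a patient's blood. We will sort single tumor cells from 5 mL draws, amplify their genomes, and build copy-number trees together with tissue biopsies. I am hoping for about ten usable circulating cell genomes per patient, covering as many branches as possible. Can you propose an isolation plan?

Each circulating genome on your tree comes from a cell that first passed an antibody gate, usually one requiring it to lack CD45. Yet in metastatic colorectal cancer, some CD45-positive, EpCAM-positive cells have tumor copy-number alterations. Excluding them costs you genomes, and any branch found only among them.

Work from Fc-blocked mononuclear cells with no CD45 depletion. Assign CD3, CD14, CD16, CD19, CD20 and CD56 to one lineage detector, and index-sort live EpCAM-positive cells negative for that mixture. Read CD45 separately, purely for annotation.

Expect an incomplete rescue. Because breast or pancreatic tumor cells can bear some of these lineage markers, bank your lineage-positive, EpCAM-positive events in a second plate. Image both sets to remove doublets, then sequence candidates beside the patient's own leukocytes. Roughly three in four can fail quality control, so aim for forty candidates, using additional draws if necessary.

Build the tree from every cell with convincing tumor copy-number changes, whichever plate it came from, and mark CD45 and lineage status on the tips.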